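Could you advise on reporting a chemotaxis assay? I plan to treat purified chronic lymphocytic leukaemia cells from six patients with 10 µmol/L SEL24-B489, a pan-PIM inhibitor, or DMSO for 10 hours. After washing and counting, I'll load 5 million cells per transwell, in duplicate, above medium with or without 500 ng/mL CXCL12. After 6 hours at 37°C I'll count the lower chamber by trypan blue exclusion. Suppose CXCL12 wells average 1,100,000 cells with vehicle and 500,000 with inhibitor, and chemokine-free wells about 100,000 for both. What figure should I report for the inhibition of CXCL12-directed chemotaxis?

What I'm physically counting is cells that reached the lower chamber and still exclude trypan blue. That number reflects the response to CXCL12, background passage through the membrane, and survival until counting. The chemokine-free wells give me the background, so the net response is 1,000,000 cells with vehicle and 400,000 with inhibitor.

Could cell death give the same result? PIM inhibition can cause apoptosis in these cells, and early apoptotic cells can exclude dye while migrating poorly. If chemotaxis were untouched, though, about 60% of the otherwise responsive cells would have to be lost or disabled. I'd then expect the chemokine-free count to fall too, towards 40,000, whereas it stays at 100,000. That comparison is imperfect, since background counts are small and some cells pass through passively. Still, with cells washed and recounted before loading and only 16 hours elapsed overall, I think death is unlikely to explain most of the effect. Annexin V staining of parallel cells at the end would size any smaller contribution.

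Could the drug simply have slowed all movement? Again, I'd expect fewer cells in the chemokine-free wells, so the unchanged baseline favours an impaired response to CXCL12. Differences in proliferation can't supply the gap either, because these cells barely divide under such conditions.

I'd report 60% inhibition of CXCL12-directed chemotaxis, calculated as 1 minus (500,000 − 100,000)/(1,100,000 − 100,000). The uncorrected figure of about 55% includes migration that doesn't depend on the chemokine. Alongside it, I'd state that migration fell from 22% to 10% of input, with a 2% background in both groups, or from 20% to 8% net. For the final summary, I'd calculate the corrected inhibition for each patient and give the mean and spread of those six values, which may differ slightly from the pooled 60%.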